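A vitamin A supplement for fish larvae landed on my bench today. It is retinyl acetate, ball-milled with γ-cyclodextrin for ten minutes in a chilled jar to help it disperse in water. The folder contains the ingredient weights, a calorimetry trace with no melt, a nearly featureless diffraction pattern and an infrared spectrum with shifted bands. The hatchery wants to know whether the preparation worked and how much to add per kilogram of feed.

I should measure intact retinyl acetate by HPLC first, extracting several portions beside an unmilled blend. It is delicate and melts easily, and chilling will not prevent hot spots where the balls hit. Partly destroyed vitamin could produce everything in this folder, so trusting the ingredient weights might underfeed the larvae. I cannot predict the loss for this compound. The addition rate will be the vitamin required per kilogram divided by the fraction I actually find in the powder. If recovery is poor, I will try a freeze-dried preparation and assay that too.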